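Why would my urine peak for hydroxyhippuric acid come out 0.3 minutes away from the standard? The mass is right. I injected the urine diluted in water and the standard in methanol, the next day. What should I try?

The likeliest cause is the injection solvent. Methanol carries polar compounds like this down a reversed-phase column, making the standard elute early, often with a broad or fronting peak. Next comes drift between days or a urine matrix effect. You could also have a different isomer, since 2-, 3- and 4-hydroxyhippuric acid share a mass and all occur in urine.

1. Dilute the standard in water or starting mobile phase, to 5% methanol or less, at about the urine peak's intensity.
2. Equilibrate with at least ten column volumes of acidified mobile phase, such as 0.1% formic acid, since retention is sensitive to pH.
3. Inject 2 to 5 µL each of standard, urine, and urine spiked to roughly double the peak, back to back.

If the spike gives one taller, symmetrical peak, the gap came from your conditions. If the separate injections still differ, dilute the urine another fivefold to reduce the matrix effect.

If you get two peaks or a shoulder, it is a different compound, so run the other isomers. The usual C18 order is 4-, 3-, then 2-hydroxyhippuric acid (salicyluric acid), which elutes well after the others and rises sharply after aspirin.

Compare negative-mode MS/MS of m/z 194 at the same energy too. Fragments at m/z 150 and 93 support a hydroxyhippurate, but rely on retention to assign the isomer.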